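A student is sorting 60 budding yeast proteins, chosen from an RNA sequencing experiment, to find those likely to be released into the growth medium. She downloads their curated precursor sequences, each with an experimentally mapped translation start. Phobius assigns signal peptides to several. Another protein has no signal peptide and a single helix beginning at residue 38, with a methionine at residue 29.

Question 1. What is the standard filter, and when does it fail?

The standard filter keeps proteins with a signal peptide and no transmembrane helix after one Phobius run. It can miss secreted proteins when a program such as TransDecoder starts them too early, making a signal peptide look like an internal helix. In that case, one trims to the closest methionine upstream of the helix and repeats the prediction before rejecting anything.

Question 2. Should she restart the helix-bearing protein at residue 29?

She should not. Its translation start was mapped experimentally, so the first 28 residues belong to the protein. Deleting them might produce a signal peptide call, but that call would describe an artificial sequence. The helix is best read as a probable membrane anchor.

Question 3. How should she finish?

She should apply the standard filter to her existing output, which excludes this protein. The survivors are candidates to test in the medium, since some proteins with signal peptides stay in the cell wall or an internal compartment.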